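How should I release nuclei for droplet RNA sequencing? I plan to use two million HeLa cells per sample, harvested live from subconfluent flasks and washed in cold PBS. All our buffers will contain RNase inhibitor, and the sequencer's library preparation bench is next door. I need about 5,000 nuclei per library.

RNA decay is the usual fear, but your cold handling and inhibitor address it.

Any step that breaks things open can go too far and consume its own product, much as excess bacterial donors kill the recipients they were meant to supply with DNA. Detergent becomes pure surplus when something else has already freed the nuclei. That happens in frozen shrimp hepatopancreas, where thawing releases them and Tween-20 can ruin them, probably by direct attack.

Your cells will be alive, however, with their plasma membranes intact. Those membranes still need opening, and mild detergent is the textbook way to do it in cultured mammalian cells.

Use an ordinary lysis buffer with 0.1% NP-40 for about five minutes on ice. Dilute with wash buffer, spin at 500 g for five minutes, then resuspend, strain, count and load as usual.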